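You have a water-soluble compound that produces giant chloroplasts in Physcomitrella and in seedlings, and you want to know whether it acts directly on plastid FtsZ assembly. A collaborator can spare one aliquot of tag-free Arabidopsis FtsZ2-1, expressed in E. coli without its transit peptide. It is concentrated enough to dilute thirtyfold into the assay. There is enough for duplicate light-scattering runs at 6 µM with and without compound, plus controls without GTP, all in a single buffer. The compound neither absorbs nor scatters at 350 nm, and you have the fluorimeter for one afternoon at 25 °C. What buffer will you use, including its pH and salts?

The protein first leaves its storage buffer, and a thirtyfold dilution makes carryover a small concern. Even 10% glycerol and 300 mM salt would fall to about 0.3% and 10 mM, equally in every cuvette. There is also no tag or transit peptide to encourage stray interactions.

Once diluted, it can stay soluble or clump before GTP arrives. The familiar bacterial recipe, MES at pH 6.5, gives strong scattering partly because mild acidity encourages filaments to associate sideways. But your protein works in the stroma, at roughly pH 7 in darkness and 8 in light. Taking it towards its acidic isoelectric point risks aggregation, and could also change your compound's charge. The controls without GTP would reveal clumping, but only once the aliquot was being spent.

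With GTP added, soluble subunits should enter filaments. Magnesium and potassium support assembly and turnover, so I would use potassium instead of sodium. Calcium or very high magnesium would brighten the signal by driving filaments into bundles, which might resist an inhibitor. Without those aids, thin filaments could scatter weakly, but I expect 6 µM to be above the assembly threshold and detectable at 25 °C.

The filaments then turn GTP into GDP and release subunits again. Plastid FtsZ hydrolyses slowly, so millimolar GTP should comfortably outlast each run. Your compound should remain dissolved and optically silent throughout, although an acidic or basic stock could shift the pH enough to imitate an effect.

I would use 50 mM HEPES-KOH at pH 7.5, 100 mM KCl and 5 mM MgCl2, starting assembly with 1 mM GTP after recording a baseline. Match the compound stock to that pH, and run an untreated sample first, so you can set the recording time from its rise. I am fairly confident this will give interpretable, GTP-dependent assembly, though less sure of the signal's size. A reproducible change seen only with GTP would support direct action, while no change would speak only for FtsZ2-1 on its own.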